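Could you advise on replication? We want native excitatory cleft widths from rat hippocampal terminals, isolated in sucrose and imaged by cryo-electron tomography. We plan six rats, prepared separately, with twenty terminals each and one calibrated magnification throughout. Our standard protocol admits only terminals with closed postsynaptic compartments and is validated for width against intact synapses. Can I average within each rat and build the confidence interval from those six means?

Differences in scale between datasets needn't concern you, given the single calibrated magnification.

The thing to examine is the use of an extracted structure to report a distance in the living one. Parts may remain connected while drifting apart, and replication would only make that biased answer more precise. In isolated terminals, the risk goes with an open postsynaptic patch, where clefts can reach about 40 nm instead of 31 nm despite a well-preserved density.

For that to inflate your means, open patches would have to enter the dataset. Your protocol admits only closed compartments, which stay near the intact width, at about 32 nm, and your validation establishes that agreement under your own conditions.

Go ahead as proposed. Average the twenty widths for each rat, treat the rat as the replicate, and report the overall mean with a t interval on five degrees of freedom.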